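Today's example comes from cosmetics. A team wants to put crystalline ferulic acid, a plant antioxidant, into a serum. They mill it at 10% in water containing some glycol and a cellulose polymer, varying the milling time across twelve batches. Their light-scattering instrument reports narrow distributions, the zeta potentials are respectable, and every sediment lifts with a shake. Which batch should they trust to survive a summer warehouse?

Put a drop of every batch under an optical microscope before you rank anything. Redisperse it, leave it undiluted, keep the slide from drying, and photograph a fixed number of fields at 200× and 500×. You are asking whether there are needles longer than 2 µm.

Why bother, with such good numbers? Light scattering describes the prevailing nanoparticles in a diluted sample, and a few big crystals can sink or never reach the cuvette. Zeta potential and shaking tell you about clumping and caking. Even an assay counts the compound whatever its size.

Meanwhile, small crystals are more soluble than large ones. If the compound dissolves appreciably in the vehicle, the small ones feed the large ones, and heat speeds this up. Your most thoroughly milled batch may go first.

So log batches that already have needles as initial failures, and leave them out of the storage analysis. Seal the rest and hold them for ten days at room temperature and at 40 °C. Then look again. Run light scattering alongside, diluting with saturated ferulic acid solution filtered at 0.1 µm. Needles mean rejection, whatever the instrument says. If you have no microscope, you may report only that mean size changed little and crystal growth was not assessed.

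Choose among the needle-free batches, then confirm with independent preparations and in the serum itself. If everything fails, try milling more gently and adding more steric polymer.

With enough passes and failures, you can fit ln[p/(1−p)] = a + bd separately for each condition, where p is needle probability and d is initial diameter. The midpoint is −a/b, which you report with its uncertainty. Negative b means finer is riskier.

The evidence behind this screen is narrow, so borrow nobody's size cutoff. Check your own material, and remember that ten days does not establish shelf life.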